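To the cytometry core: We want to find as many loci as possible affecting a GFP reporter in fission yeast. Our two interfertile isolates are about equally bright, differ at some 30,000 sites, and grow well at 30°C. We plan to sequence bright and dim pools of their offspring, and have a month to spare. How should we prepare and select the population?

Your pools will report on inherited stretches of chromosome, each adding several variants into one score. Whenever a measurement sums influences that pull opposite ways, strong ones can vanish. A receptor that both stimulates and inhibits production of one messenger can look idle for this reason.

After a single meiosis, a brightening allele usually stays with any dimming neighbour. The sorter would barely enrich that stretch, and you would undercount loci. Equally bright parents can conceal many such pairs.

In budding yeast, unselected intercrossing can increase the number of loci found, probably by separating these pairs. Results vary between laboratories, and for your species this is only a suspicion, so save some first-generation offspring. Mate the rest randomly in bulk and sporulate, twice, keeping numbers large. From each population, sort about 100,000 cells per 5% tail, plus controls that ignore fluorescence. Compare locus counts at the same false discovery rate to see whether intercrossing helped. Repeat sorts mostly strengthen signals already exposed, so give your spare month to the meioses first.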